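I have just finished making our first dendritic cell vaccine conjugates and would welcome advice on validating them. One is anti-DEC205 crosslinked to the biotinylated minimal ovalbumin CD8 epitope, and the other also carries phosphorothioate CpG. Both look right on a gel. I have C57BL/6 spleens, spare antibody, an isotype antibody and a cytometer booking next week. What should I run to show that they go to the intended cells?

Above all, find out whether free cargo competes away your staining. Fifteen minutes before the conjugate goes in, add 15 µM unbiotinylated epitope to one tube, 5 µM non-stimulatory phosphorothioate oligonucleotide to another and 100 µg/ml unlabelled anti-DEC205 to a third. Keep an uncompeted tube, and add mixtures in case one interaction hides another.

You need this because your epitope can bind dendritic cells in its own right, even on ice. Expect bright CD8α+ cells, a smaller shift in CD8α− cells and incomplete receptor blockade, a pattern easily blamed on Fc receptors or aggregates. CpG binds too and can nearly erase the difference from isotype. Build the rest of the work around those tubes.

1. Load your isotype with comparable amounts of the same cargoes, since it cannot report their binding while bare. Run these controls beside your conjugates and uncoupled anti-DEC205 on both subsets.

2. Dilute each reagent from about 120 down to 0.3 nM, and do the competition below the plateau. Try 30 nM initially, as coupling can move saturation from around 10 to around 90 nM.

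3. From each subset's median fluorescence, work out (unblocked − blocked)/(unblocked − background). The answers need not add up to one. The peptide is implicated when its free form nearly clears the isotype-peptide signal while only trimming the targeted signal.

4. In that case, fuse full-length ovalbumin to the antibody genetically, or use a longer peptide as second choice. Verify complete receptor blockade and an isotype conjugate close to background. Recheck after adding CpG, which can spoil selectivity again.

5. Compare uptake and T-cell priming in mice with the loaded isotype. Binding is an unreliable guide, and even equal uptake can give unequal priming.

These expectations rest on few, mostly qualitative repeats, so quantify your own shifts. What the peptide binds is unknown, and other epitopes may behave differently.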